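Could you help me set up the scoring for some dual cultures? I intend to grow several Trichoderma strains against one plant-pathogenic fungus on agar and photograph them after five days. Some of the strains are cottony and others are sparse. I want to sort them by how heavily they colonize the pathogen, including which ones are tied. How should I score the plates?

The usual score is the percentage of the pathogen colony covered, but an overhead view misses thickness and buried growth. A cottony strain can colonize more heavily than one it appears to tie with. The evidence is thin and comes from T. guizhouense on Alternaria and some Fusarium species, so check whether it applies to your pairings.

Keep the photographs and measure them by image analysis. A clear, replicated coverage difference is enough to show a difference in overgrowth.

Because your strains differ in aerial growth, also harvest three or four plates of each on day five. Take the entire pathogen colony with the Trichoderma lying over it, and extract the DNA. Count Trichoderma copies by absolute qPCR, using validated specific primers and a standard curve, and scale to copies per colony.

Those copies include spores and dead cells. If a high count comes with sporulation, repeat with an earlier harvest before attributing it to hyphae.

Declare a tie only where both measures support it, and report both wherever they disagree.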